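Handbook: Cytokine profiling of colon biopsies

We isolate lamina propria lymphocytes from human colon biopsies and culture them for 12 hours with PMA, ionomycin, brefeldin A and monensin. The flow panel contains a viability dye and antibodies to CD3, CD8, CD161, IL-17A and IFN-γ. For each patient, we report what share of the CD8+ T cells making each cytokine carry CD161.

1. Process an unstimulated aliquot identically, to provide a baseline.
2. Stain viability, CD3 and CD8, but **hold back anti-CD161**. Strong stimulation lowers surface CD161, apparently through internalization, so surface staining scores some positive responders as negative.
3. Fix and permeabilize with Foxp3 buffers, then block Fc receptors to limit background.
4. **Add anti-CD161 clone DX12 with the cytokine antibodies** in permeabilization buffer for 30 minutes at 4°C. DX12 still binds after fixation and can now reach protein inside the cell. Other clones or buffers need validation.
5. Wash twice in permeabilization buffer and acquire. Gate with permeabilized fluorescence-minus-one controls, because processing changes background.
6. For each cytokine, divide CD161+ CD8+ producers by all CD8+ producers. Report combined surface and intracellular CD161, which may include newly made protein.
7. Check recovery in a few biopsies, because the evidence is thin and recovery may be partial. Stain CD161 before fixation or after permeabilization, and divide stimulated by unstimulated CD161+ frequency for each order. Later staining should bring this ratio nearer one, while unstimulated frequencies should roughly agree.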